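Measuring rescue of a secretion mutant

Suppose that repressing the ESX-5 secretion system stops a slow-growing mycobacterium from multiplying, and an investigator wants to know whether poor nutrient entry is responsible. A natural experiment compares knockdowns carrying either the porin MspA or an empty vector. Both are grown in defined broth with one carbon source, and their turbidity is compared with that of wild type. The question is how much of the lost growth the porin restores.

A rescue curve records the porin's benefit together with any harm the medium does to the strain carrying it. For at least one M. tuberculosis ESX-5 knockdown with MspA, the usual 7H9 dose of either zinc or copper is inhibitory, whereas that of iron is harmless. With glycerol alone and no albumin, this strain lags even unrepressed, so rescue appears incomplete. Wild type bearing MspA grows normally and conceals the problem.

The default test medium therefore omits both metals, since withholding only copper probably leaves the inhibition in place. Prepare 7H9 base without zinc sulfate, copper sulfate, ferric ammonium citrate, sodium citrate or albumin-dextrose, and add 0.5% glycerol and 0.01% tyloxapol. Judge rescue against wild type in this medium, where it grows more slowly and less densely.

For another knockdown, species, supplement or carbon source, compare the unrepressed porin and vector strains in both media under identical selection. Retain standard broth if the porin strain keeps up, revisiting metals if rescue is partial. If it lags only in standard broth, proceed without added zinc or copper.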